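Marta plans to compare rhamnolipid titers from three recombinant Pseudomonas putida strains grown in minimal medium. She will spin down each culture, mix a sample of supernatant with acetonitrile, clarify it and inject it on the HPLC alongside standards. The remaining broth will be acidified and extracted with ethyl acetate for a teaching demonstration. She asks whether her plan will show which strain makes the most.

The plan is sound. Titers come out too low when they are read from an ethyl acetate extract of acidic P. putida supernatant. With one volume of solvent to five of supernatant, about a third to three quarters of the rhamnolipid misses the clear solvent. Marta's HPLC samples, however, are acetonitrile-treated supernatant and never pass through that extraction. She has no extraction loss to correct and no pH to optimize. She should apply her dilution factor, calculate the titers from her standards and rank the strains as planned.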